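A hasty reader, finding as much integrated HIV reporter DNA in treated primary T cells as in controls after a week, would dismiss the drug. But if it also silences the virus, the controls have probably just lost more copies, as their virus-expressing cells were outgrown.

A similar misreading awaits anyone who takes big yeast colonies for successful edits. When the editing plasmid repeats its promoter, those colonies have probably lost the cutting machinery by recombination. In each case, multiplication rewards freedom from the very thing under study.

Worked case.

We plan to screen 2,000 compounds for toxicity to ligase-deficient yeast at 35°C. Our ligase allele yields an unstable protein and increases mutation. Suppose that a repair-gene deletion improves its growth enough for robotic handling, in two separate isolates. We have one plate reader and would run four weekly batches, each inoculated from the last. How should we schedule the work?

The timetable assumes that a costly defect will survive prolonged cultivation, although any variant that loses it will spread. Ligase shortage stands where viral expression and DNA cutting stood, and the conveniently healthy isolate resembles the big colony. If the shortage has eased, compounds that exploit it will look inactive, and real hits will be discarded.

Shortening the run is not enough, since the change may precede the first batch. Schedule a protein measurement before accepting the rescue or booking the reader. Both isolates may simply have regained ligase, possibly by acquiring suppressors. Grow them, the single mutant and wild type at permissive temperature, shift to 35°C for three hours, and immunoblot with a loading control. Exclude isolates with restored ligase. For one that remains depleted, confirm by add-back that its growth depends on the deletion, then freeze aliquots and start every batch from a new one.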